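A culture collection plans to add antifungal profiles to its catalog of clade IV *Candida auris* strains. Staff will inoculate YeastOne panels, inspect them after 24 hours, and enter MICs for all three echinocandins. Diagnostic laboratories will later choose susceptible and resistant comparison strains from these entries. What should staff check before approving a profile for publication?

**Symptom to look for:** Caspofungin wells are pink at every concentration, suggesting an MIC above 8 mg/L.

**Meaning:** This can be real resistance or a false reading. In clade I, both *FKS1* mutants and about a third of wild types show it. Those wild types convert the dye even where growth is visibly reduced. Trailing and paradoxical growth are candidate explanations, neither proven. Clade IV may be affected too.

**Action:** Compare growth along the row with the drug-free well, and take the first concentration showing about a 50% drop. Annotate it as a subjective, off-label endpoint. For every strain, also score anidulafungin and micafungin by color, and flag values above 0.25 mg/L for either.

**Interpretation:** A growth MIC no higher than 0.5 mg/L without a flag points to an artifact. Full growth together with high MICs for the other drugs supports resistance.

**Before release:** These rules aren't established for clade IV mutants, and customers will rely on your labels. Hold pink-throughout or flagged entries until *FKS1* sequencing and confirmatory MICs are available.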